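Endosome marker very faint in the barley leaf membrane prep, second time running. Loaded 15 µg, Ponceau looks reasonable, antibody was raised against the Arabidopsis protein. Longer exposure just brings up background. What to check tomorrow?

My best bet is that the Arabidopsis antibody recognises the barley protein poorly, since Ponceau looks fine and longer exposure only adds background. Tomorrow I'll run 15 µg of Arabidopsis membranes beside 15, 30 and 50 µg of barley membranes, plus equal proportions of any saved spin fractions.

- If Arabidopsis is strong and barley stays faint, I'll align the immunogen with the barley orthologue. A poor match means finding an antibody against a conserved region or one validated in cereals.
- If the band improves with loading, low abundance is probably contributing. Thylakoids dominate leaf membranes, so I'll use young leaf bases or etiolated shoots next time.
- If the marker is in an early pellet, I'll reduce the preclear to about 8,000 × g. If it's in the final supernatant, it may have come off the membranes, as Rabs and sorting nexins have soluble pools.
- If both species are faint, I'll use fresh antibodies and ECL. For an integral membrane marker, I'll also heat at 50 °C for 10 minutes, since boiling can aggregate it.

I'll incubate the primary overnight at 4 °C and compare milk with BSA on duplicate strips. If barley is still marginal despite a good sequence match, I'll enrich endosomes on a sucrose step gradient.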